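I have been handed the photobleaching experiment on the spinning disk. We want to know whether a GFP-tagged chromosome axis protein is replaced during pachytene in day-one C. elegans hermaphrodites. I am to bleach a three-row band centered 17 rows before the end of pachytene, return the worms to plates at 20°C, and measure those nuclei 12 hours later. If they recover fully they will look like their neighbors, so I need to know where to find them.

Germline nuclei lose speed as prophase advances. They cover about 1.2 rows per hour early on, 0.79 once they are within 20 rows of the end of pachytene, and 0.57 within the last 12. My band crosses two of those regions, so I should take each separately.

Getting from row 17 to row 12 uses 5 ÷ 0.79, or 6.3 hours. The remaining 5.7 hours carry it another 5.7 × 0.57, or roughly three rows. I should look near row 9, counting back from where the rows narrow to two nuclei.

My reflex of one row per hour would have sent me to row 5. Those nuclei were never bleached, and I would have called their brightness complete recovery.

Since a few rows decide the answer, and these rates rest on few animals, I want my own. I will photoconvert three rows of Dendra2-H2B at row 17 with 405 nm light, handle the worms identically, and divide the shift of the band's center by the elapsed time. I need at least five gonads, plus independent repeats.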